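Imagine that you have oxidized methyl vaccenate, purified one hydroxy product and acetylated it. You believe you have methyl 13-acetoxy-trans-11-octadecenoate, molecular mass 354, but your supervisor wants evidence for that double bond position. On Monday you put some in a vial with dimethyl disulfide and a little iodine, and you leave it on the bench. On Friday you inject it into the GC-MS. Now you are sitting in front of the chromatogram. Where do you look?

Many of you will say 448, because the reagent adds 94. Look at 342 instead. Your acetate is allylic, and it leaves, probably by way of an allylic cation. You lose 59, gain 47 for methylthio, and finish 12 lighter with a double bond still present. Sulfur can attach at carbon 11 or carbon 13, so your single compound has become two.

Surely the remaining double bond then adds more reagent? Only a minority ends up that way. On Tuesday you would have seen hardly any reaction, and by Friday you have about six parts in ten as thioethers and just a quarter as tris(methylthio) compounds, at 436. Those figures have a narrow basis, so measure them yourself if you vary the heat, time or iodine.

Now cover carbons 11 through 13 with your thumb. The ester piece left showing weighs 185, and the tail weighs 71. Add 86 to each, and you have 271 for one thioether and 157 for the other. Add 60 instead, and you have 245 and 131 for the tris compounds, whose stereoisomers may give several peaks.

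Walk through the scans, because the thioethers overlap, and call an unresolved peak a mixture. That little peak just ahead with the same spectrum is probably cis. For confirmation, take a proton spectrum in deuterochloroform. You want 5.17 and 5.40 ppm with a 15 hertz coupling, the proton beside sulfur around 2.99, and the methyl around 1.97.

Have you satisfied your supervisor? Not yet, because the 11-acetoxy-12-ene would give these same products. Hydrogenate a fresh portion over Adams' catalyst before any hydrolysis, and examine alpha cleavage of the acetylated methyl ester. Oxygen at 13 puts the original bond at 11,12.

Finally, had you kept the alcohol free, one day would have given mainly the familiar bis(methylthio) adduct. Hydrolyze that in acetonitrile and HCl, though, and it disappears, leaving mostly thioethers.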